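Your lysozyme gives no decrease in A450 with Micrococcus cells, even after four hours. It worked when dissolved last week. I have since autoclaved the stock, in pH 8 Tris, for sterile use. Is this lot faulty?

The lot is very unlikely to be faulty, since it worked last week. Autoclaving almost certainly destroyed the enzyme. Lysozyme tolerates heat fairly well in acid, but at pH 8 and 121 °C it is irreversibly denatured, even if the solution still looks clear. That stock cannot be rescued.

Make a fresh one from the powder at 10 mg/mL in sterile water and pass it through a 0.22 µm low protein binding filter, such as PES or PVDF. Store single-use aliquots at minus 20 °C. If you need it in Tris at pH 8, autoclave the buffer alone and add the filtered enzyme once it has cooled, on the day of use.

To confirm activity, suspend Micrococcus cells in about 66 mM potassium phosphate at pH 6.2 to an A450 of 0.6 to 0.8. Add 0.1 mL of enzyme, freshly diluted to 200 to 400 units/mL (roughly 10 µg/mL), to 2.5 mL of suspension at 25 °C. You should see a steady fall of around 0.02 to 0.04 per minute, so five minutes is enough. Run a buffer-only control alongside.

If the fresh stock also fails, prepare new cells and check the buffer's pH and strength, as high salt inhibits the enzyme. Should it still be inactive, send us the lot number and your readings so that we can look into it.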